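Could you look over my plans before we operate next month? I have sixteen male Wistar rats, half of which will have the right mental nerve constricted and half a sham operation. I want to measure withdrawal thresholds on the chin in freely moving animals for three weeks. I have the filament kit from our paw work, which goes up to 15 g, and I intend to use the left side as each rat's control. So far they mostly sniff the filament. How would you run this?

Train each rat for about 12 days to rear and eat a biscuit continuously from your fingers, which exposes the chin and stops the sniffing. Then extend your kit to 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Feeding rats average about 16–32 g, so yours would cut off many readings.

Compare each side with its own baseline and with shams. The uninjured side's threshold can roughly double after constriction, making an unchanged injured side look hypersensitive. That evidence comes from one laboratory, so plot both sides separately to check.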